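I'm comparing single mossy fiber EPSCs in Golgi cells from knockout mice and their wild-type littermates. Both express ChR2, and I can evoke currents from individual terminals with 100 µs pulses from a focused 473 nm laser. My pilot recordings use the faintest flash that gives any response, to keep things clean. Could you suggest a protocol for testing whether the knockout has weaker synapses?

Give every terminal its own energy series, and compare genotypes using successes from the start of the plateau, where amplitude and failure rate are stable and onsets are prompt and consistent. Your faintest flashes may evoke only tardy, irregular, quantal-sized currents, about two-fifths of full strength, which could conceal a difference in release. Rely on a roughly 10 µm spot for selectivity, verifying at working power that responses disappear one spot width away. This behavior has not been found everywhere, so look for it in both genotypes by comparing threshold and plateau successes.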